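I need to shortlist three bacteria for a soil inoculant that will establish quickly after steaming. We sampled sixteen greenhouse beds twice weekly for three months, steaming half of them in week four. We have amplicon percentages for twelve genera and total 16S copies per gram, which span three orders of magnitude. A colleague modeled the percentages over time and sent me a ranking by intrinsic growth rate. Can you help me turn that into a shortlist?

Percentages hide changes in community size, and when those changes are large, fitted growth rates are the first parameters to become unreliable. Your colleague's ranking could bear no relation to one based on absolute abundances.

This is surprising because, in a log-ratio Lotka-Volterra model, total load multiplies only the interaction term. Nevertheless, interactions tend to survive fairly well, and responses to a disturbance survive best.

The deciding number is the variance of your copy totals after division by their grand mean. Well below 1, reasonable agreement is likely. Around 1 or higher, set the ranking aside and rebuild it this way.

Replace each proportion p with (p + 0.001)/1.012, then multiply by mean-scaled load for abundances. Pick a reference genus that is never absent and has the least variable Δlog p/Δt.

Next, run two ridge regressions. One predicts Δlog(pᵢ/p_ref)/Δt from the previous proportions and a steaming indicator. The other predicts Δlog(abundance)/Δt from the previous abundances and that indicator. The intercepts are the growth terms. Leave out entire beds to choose separate penalties for growth, interactions and steaming. Avoid elastic net, whose differing zeros would muddy the comparison.

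Subtract the reference's coefficients from the absolute results and correlate the two fits within each parameter class. Express steaming effects as differences from the genus that moved least during treatment. Finally, test whether forecasts for omitted beds beat assuming no change, remembering that passing does not validate the growth ranking.

If growth disagrees, draw provisional candidates from the absolute fit and measured recovery per gram, supported by strong interactions and steaming responses found in both fits. Ignore weak relative effects, whose signs can mislead.

Confirm the three in pots, because log-ratios cannot represent colonization and agreeing models can both be wrong. The threshold has only slender support, from mouse guts, and much larger variances remain unexplored.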